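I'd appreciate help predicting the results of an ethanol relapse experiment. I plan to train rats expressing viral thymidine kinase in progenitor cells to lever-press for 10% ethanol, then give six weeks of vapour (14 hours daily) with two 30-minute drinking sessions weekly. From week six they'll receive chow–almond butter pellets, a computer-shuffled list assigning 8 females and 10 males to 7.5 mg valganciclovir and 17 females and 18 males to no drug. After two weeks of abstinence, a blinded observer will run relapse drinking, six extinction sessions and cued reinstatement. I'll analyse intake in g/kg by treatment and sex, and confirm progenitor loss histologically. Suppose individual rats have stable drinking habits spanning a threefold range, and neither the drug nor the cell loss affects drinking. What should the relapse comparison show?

My first thought is that a threefold range in stable habits could produce a group difference if heavier drinkers were steered into one arm. The shuffled list prevents systematic sorting, leaving chance imbalance. If intakes ran from roughly 0.5 to 1.5 g/kg, with a standard deviation near 0.3, comparing 18 rats with 35 would give a standard error of about 0.09 g/kg. The usual test allows for that, and unequal group sizes introduce no bias.

What else differs between arms? Both share the thymidine kinase, vapour, pellets and abstinence. Females often drink more per kilogram, but they make up 44% and 49% of the groups, and sex is in the analysis. Drug-related weight loss could inflate g/kg at unchanged volumes, but it would take about a 15% loss to exceed that sampling noise clearly, which I think unlikely and which the weighings would expose.

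I expect similar relapse intake in treated and untreated rats, with widely overlapping values, no treatment effect beyond chance and no treatment-by-sex interaction, despite confirmed progenitor loss. Any rebound after abstinence or sex difference should appear in both arms. Including pretreatment intake as a covariate would tighten the estimate around zero.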